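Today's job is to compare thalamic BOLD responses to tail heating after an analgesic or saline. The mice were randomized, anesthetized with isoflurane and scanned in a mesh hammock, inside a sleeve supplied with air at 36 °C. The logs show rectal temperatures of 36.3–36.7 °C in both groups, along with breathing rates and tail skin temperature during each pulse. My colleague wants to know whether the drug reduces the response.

A normal rectal reading says little about the skin through which a mouse receives its heat. If a floor alone must make up what an anesthetized animal loses to cool air, all of that heat crosses a small area. The interface over the pipes can then sit at 44–47 °C with the back near 35 °C. Since heat nociceptors start firing around 40–42 °C, I would be testing an analgesic against a possible background of continuous noxious input.

So how were these animals warmed? They hung in mesh, surrounded by air at 36 °C. Air that close to core temperature keeps heat loss small, and it cannot heat the hammock or skin into the noxious range. There is no heated contact patch to investigate, and I can take the rectal logs as ordinary evidence of stable body temperature.

I will run the planned comparison. That means confirming that the tail pulses matched between groups, estimating one thalamic response per mouse, and reporting the difference between drug and saline with its confidence interval.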